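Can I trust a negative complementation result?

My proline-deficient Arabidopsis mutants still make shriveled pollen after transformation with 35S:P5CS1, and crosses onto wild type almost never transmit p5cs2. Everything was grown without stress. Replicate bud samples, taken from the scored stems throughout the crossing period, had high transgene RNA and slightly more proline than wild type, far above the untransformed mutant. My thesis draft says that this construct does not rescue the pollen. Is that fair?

Best answer: Yes, keep that sentence. Such a result misleads when the transgene shuts down at flowering and bud proline sinks to the mutant level. That is when you would give 100 mM NaCl twice weekly through flowering to recover the supply. Your buds had plenty of transcript and proline while the pollen was developing, so a salted repeat is unnecessary. Present those measurements beside the pollen and transmission data. Keep the claim specific to 35S, since floral proline need not reach pollen and a tapetum driver can behave differently.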